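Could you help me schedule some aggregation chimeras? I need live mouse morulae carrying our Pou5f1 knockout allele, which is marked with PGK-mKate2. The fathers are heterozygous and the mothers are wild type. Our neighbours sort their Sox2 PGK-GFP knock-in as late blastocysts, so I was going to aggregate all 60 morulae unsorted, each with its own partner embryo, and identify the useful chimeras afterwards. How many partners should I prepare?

A quick answer of 60 would probably waste half your partners, because it borrows a sorting time from a different locus. PGK reporters can become visible when their host genes turn on strongly in the embryo. Sox2 reaches that point in blastocysts, but Pou5f1 does so around eight cells, so you can probably select carriers before aggregating.

1. Run a small pilot, imaging singly cultured embryos from the 4-cell stage through compaction beside wild-type controls. This matters because the timing evidence is qualitative, and your fluorophore may mature at a different rate.

2. Genotype those embryos and calculate d, the fraction of carriers visible at each stage. Choose the earliest clean separation, which will probably be in morulae, as the first signal may be dim.

3. Prepare 60 × 0.5 × d partners. With d near one, that means about 30, plus spares.

4. On the day, confirm that roughly half the morulae fluoresce. If far fewer do, reinspect the dark ones a few hours later before using any as controls.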